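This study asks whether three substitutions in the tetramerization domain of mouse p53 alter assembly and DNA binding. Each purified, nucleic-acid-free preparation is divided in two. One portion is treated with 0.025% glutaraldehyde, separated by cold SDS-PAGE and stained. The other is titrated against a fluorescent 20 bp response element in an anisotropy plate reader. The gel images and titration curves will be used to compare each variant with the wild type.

Crosslinking ladders arise when glutaraldehyde joins neighbouring subunits so that SDS cannot separate them. If a short duplex is bound during fixation, it can travel with the p53 oligomers despite its poor reactivity, and the bands may then contain both protein and DNA. Here the duplex enters only the plate-reader portion. The gel samples have no DNA to retain, so we will read them as ordinary protein ladders, without a probe scan.

We will assign oligomers by apparent mass, subtract local background, and divide each band's intensity by the summed band intensities in its lane. Variants will be compared with wild type at matched protein concentration and fixation time. These fractions will serve as relative measures of assembly, because crosslinking may be incomplete.

Binding will be analysed from the anisotropy curves. We will fit signal against protein concentration, allowing for cooperativity and probe depletion where needed, and report apparent half-saturation concentrations with uncertainty across independent preparations. A variant with both less tetramer and weaker binding will be described as consistent with an assembly defect that impairs binding.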